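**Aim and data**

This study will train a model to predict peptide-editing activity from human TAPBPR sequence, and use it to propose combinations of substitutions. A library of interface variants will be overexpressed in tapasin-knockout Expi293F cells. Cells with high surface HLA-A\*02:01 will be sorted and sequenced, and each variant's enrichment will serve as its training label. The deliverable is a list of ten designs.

Overexpressed intracellular TAPBPR restores surface MHC-I even when the TN6 mutation disrupts its binding to folded MHC-I. A model trained on that format could learn to reward defective editors.

**Labels.** Training labels will come from a library in which the luminal domain is fused to the HLA-G transmembrane domain, where wild type rescues and TN6 does not. An intracellular library will be sorted only for comparison.

**Controls.** Empty vector, wild-type chimera and TN6 chimera will be read 24 hours after transfection. Relative rescue, (mutant − vector)/(wild type − vector), should be near zero for TN6. Total and surface TAPBPR will be measured so that poorly expressed variants are not labeled inactive.

**Design.** We will combine substitutions at mutation-tolerant positions, preferring those more enriched in the chimera than in the intracellular library.

**Validation.** Purified ectodomains will be tested for fluorescent peptide loading by polarization, with one exponential fitted per concentration. A design will be accepted as improved for HLA-A\*02:01 only when its slope of apparent rate against concentration exceeds that of wild type.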